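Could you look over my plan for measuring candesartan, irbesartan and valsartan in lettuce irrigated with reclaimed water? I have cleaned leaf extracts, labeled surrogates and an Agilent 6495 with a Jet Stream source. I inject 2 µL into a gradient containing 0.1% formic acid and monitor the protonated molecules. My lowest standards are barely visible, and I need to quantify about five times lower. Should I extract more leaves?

Before extracting more, try 1 mM ammonium fluoride in place of the formic acid. Acid seems the natural partner for [M+H]+, but on your source most sartans can respond about ten times more strongly with fluoride. That could cover your whole shortfall without adding leaf matrix.

1. Prepare a 5 ng/mL standard, low enough that a tenfold increase should stay linear.
2. Inject replicates with each additive, checking both polarities. Flush thoroughly between eluents and widen the acquisition windows, because retention moves with pH.
3. For each drug, divide the mean fluoride area by the mean formic acid area. The tenfold estimate rests on limited evidence, and some sartans may gain less.
4. Find the concentration at which the weaker transition has a signal-to-noise ratio of 10, and compare it with your target.
5. Check the lettuce matrix using 100 × (spiked extract area − unspiked extract area) / solvent standard area. Aim for 80–120%, and keep your surrogates.

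If you later add phenoxy acid herbicides in negative mode, expect their signals to change by only tens of percent.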